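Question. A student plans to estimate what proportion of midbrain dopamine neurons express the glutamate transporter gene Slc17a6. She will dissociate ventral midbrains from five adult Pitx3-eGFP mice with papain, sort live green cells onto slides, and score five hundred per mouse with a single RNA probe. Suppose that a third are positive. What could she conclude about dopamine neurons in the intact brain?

Model answer. Membership of the denominator rests on one sign. A sign that is distinctive in familiar material may be shared elsewhere, and the extra objects are then counted as the real thing. For example, pinkness normally indicates that a root nodule houses symbiotic bacteria, but chickpeas given cytokinin grow uninfected structures that turn pink too.

Here, green cells include neurons with little dopamine transporter (Dat), roughly half of which are non-dopaminergic. Some of these express Slc17a6, so she would probably overestimate how many dopamine neurons can package glutamate. A separate fact about this preparation compounds the error: Dat-low cells, about a tenth of those labelled in tissue, can exceed half after isolation. The exact shift is uncertain.

Her result would therefore describe only the recovered Pitx3-expressing cells. She needs independent evidence of each cell's identity, and should add probes for Th and Slc6a3 (Dat), scoring Dat-high, Th-positive Dat-low, and Th-negative cells separately. Slc17a6 itself cannot disqualify a cell, since some Th-positive neurons express it. She should repeat the scoring in age-matched sections spanning the midbrain and its midline, compare the two compositions, and report the proportion found among dopamine neurons in the sections.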